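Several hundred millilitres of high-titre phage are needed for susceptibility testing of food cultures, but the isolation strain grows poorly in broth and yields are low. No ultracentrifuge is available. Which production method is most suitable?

Use confluent plate lysates, provided the strain makes a decent lawn. They often give 10^9 to 10^11 PFU/ml and need only an ordinary centrifuge.

1. Test tenfold phage dilutions to find the input giving barely confluent, lacy lysis, usually 10^4 to 10^5 PFU per 90 mm plate.
2. Scale up to about 30 plates of 150 mm, using roughly three times the inoculum and 0.4% top agar. Include 5 to 10 mM calcium chloride if the phage needs it, as many dairy phages do.
3. After lysis, flood each with 10 to 15 ml of SM buffer and rock for several hours, or overnight at 4 °C.
4. Pool the liquid, spin at 4,000 to 8,000 g for 15 minutes and filter through 0.22 µm PES. Expect roughly 250 to 350 ml.
5. Titre and refrigerate. A strong stock may dilute to your whole working volume, so try five plates first.

If the titre is low, add 10% PEG 8000 and 0.5 to 1 M sodium chloride, chill overnight, spin at 10,000 g for 20 minutes and resuspend in a little buffer.

If lawns are poor too, use broth with a better-growing susceptible strain, infecting in early exponential phase at a multiplicity of 0.01 to 0.1. Changing the propagation host can alter which cultures score as susceptible, even with an unchanged phage genome and a closely related host. The shift is hard to predict, so before scaling up, match the titres of small stocks from both hosts and spot dilutions side by side on your cultures. Keep the stocks separate and report the propagation host with each result.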